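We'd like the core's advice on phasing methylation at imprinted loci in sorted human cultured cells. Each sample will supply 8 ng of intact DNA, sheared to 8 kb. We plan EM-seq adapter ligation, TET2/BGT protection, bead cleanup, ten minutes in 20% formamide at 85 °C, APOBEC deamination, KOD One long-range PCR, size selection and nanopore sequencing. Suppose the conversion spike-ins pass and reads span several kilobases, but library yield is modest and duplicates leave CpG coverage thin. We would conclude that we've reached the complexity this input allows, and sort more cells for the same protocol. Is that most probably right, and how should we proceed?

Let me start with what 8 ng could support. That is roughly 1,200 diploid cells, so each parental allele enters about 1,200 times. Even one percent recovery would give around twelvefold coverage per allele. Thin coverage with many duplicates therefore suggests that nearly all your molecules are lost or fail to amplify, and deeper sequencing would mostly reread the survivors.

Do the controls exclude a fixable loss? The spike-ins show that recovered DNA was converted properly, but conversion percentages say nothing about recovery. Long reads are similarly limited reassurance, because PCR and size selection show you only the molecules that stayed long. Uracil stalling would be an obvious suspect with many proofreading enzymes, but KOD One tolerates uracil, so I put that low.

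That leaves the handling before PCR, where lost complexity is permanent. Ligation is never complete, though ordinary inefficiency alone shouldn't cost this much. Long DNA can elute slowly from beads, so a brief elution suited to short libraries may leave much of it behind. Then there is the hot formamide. Heat damages DNA, and one break between the adapters stops a strand from amplifying. A 300-base insert usually escapes, so 85 °C is fine for short reads, but your 8 kb strands are over 25 times the target. With only 8 ng, that loss would show up as duplicates. Better elution cannot protect them, and DNA from extra cells would suffer equally.

So input is probably not your only limit, and I would try less heat before sorting more. Formamide lowers the melting temperature, so adding more should keep denaturation complete. The amounts, and APOBEC's tolerance of them, are experimental findings rather than deductions.

Elute the protected DNA in 6.6 µL and add 13.4 µL formamide, giving about 67%. Heat at 80 °C for ten minutes, chill immediately, and assemble the 100 µL deamination directly, without a cleanup.

The evidence for the gain is limited, so compare both conditions on 8 ng portions at equal PCR cycles and depth. Switch if unique coverage rises and the spike-ins still pass.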